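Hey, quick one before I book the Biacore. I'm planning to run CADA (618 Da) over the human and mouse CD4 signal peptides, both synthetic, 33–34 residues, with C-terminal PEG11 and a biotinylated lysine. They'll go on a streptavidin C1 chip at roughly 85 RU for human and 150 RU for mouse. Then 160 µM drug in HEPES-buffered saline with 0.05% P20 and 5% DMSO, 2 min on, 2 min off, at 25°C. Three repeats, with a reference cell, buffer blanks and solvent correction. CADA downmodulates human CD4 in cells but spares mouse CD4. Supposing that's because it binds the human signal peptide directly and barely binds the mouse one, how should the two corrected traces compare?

Small-molecule SPR usually assumes a folded, accessible target and a soluble analyte, whereas you have hydrophobic peptides and a greasy drug. One worry is that the mouse peptide could look blank because too little is captured or tethering hides it. But signal peptides have no elaborate fold to lose, both carry the same long spacer, and you are loading more mouse than human. Taking each conjugate as roughly 4.5 kDa, one-to-one capacity is about 12 RU for human and 20 RU for mouse. Over 40% of the mouse peptide would have to be selectively unavailable just to equalise those capacities, and nearly all of it to fake a blank. That seems unlikely.

The other concern is CADA sticking or aggregating at 160 µM. Detergent, DMSO and the sparse peptide coating should limit that, while your reference and solvent correction handle shared background. Residual sticking to peptide would, if anything, favour the more heavily loaded mouse surface. Cloudiness or responses well above those capacities would flag it.

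On your supposition, the human trace should rise clearly above the mouse trace during injection, probably by a few RU up to roughly 12, then fall towards baseline during the wash, quickly if binding is weak. The mouse trace should stay near zero despite its higher loading. Those are small but measurable signals, so I would book it, match the DMSO carefully and compare responses as fractions of each surface's capacity.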